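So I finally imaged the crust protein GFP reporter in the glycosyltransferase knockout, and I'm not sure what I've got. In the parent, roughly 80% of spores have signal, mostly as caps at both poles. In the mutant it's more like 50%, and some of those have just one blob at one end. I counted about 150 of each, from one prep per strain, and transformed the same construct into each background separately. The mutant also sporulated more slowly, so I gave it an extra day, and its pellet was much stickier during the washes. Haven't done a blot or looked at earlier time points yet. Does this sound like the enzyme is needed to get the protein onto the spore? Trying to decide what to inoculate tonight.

Not yet. Half the mutant spores still have signal, so the enzyme isn't essential for getting the protein there. My best bet is that it helps the crust assemble properly or stay attached. The sticky pellet fits that, since spores lacking surface polysaccharide tend to be more hydrophobic and clump. But with one prep each, the drop from 80% to 50% could still be prep variation.

The main rival is handling, because an extra day in spent medium and rougher resuspension could strip the crust or degrade the fusion. Clumping may also have biased which spores you counted. After that, I'd suspect an odd transformant, especially as the slow sporulation isn't something I'd expect from a simple surface sugar defect.

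If the reporter is on a replicating plasmid, that alone may leave some spores dark in either strain, even when nearly all keep the resistance marker. How much this affects a crust fusion is uncertain, so go ahead tonight, but repeat with a single-copy integration at amyE in both backgrounds before trusting the percentages.

Tonight, inoculate three independent reporter transformants of each background, plus the untagged parent and untagged mutant. If you only kept one transformant, use separate colonies and retransform this week. The untagged strains give you the autofluorescence baseline and show whether the mutant is slow and sticky without the reporter.

Tomorrow, start sporulation at matched OD. Image when phase-bright spores are still inside mother cells, just after release, and a day later, going by stage and giving both strains the extra day. Look at unwashed samples first, then washed ones, using low-binding tubes and about 0.01% Tween 20 for both. Score around 200 per culture, blind, as two caps, one cap or none, and freeze pellets for an anti-GFP blot.

If mutant mother cells are bright but the signal never gathers properly on the forespore, that's an assembly defect. Normal caps that vanish after release or washing mean poor retention. Dim mother cells suggest lower expression or degradation, and free GFP on the blot would point to cleavage. If only one transformant misbehaves, discard it. If the difference holds across clones, complement the knockout before crediting the enzyme, since these genes often sit in operons and the deletion could affect their neighbors.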